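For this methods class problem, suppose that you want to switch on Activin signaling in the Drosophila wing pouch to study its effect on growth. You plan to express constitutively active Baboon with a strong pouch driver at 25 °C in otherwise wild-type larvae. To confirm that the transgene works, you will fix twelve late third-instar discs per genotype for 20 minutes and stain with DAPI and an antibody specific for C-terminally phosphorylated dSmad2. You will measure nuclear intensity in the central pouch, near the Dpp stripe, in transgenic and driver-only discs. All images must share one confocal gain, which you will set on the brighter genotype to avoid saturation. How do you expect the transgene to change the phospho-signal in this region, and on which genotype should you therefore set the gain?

The straightforward expectation is an increase. Baboon directly phosphorylates the C terminus of dSmad2, and the activated receptor does so without ligand. Nuclear signal, however, reflects phosphorylation balanced against dephosphorylation, export and degradation, so it is worth considering whether days of strong expression could reverse the outcome.

Sustained activation might increase dSmad2 turnover or induce negative feedback. Either could limit the rise, but both depend on the activation they oppose, and the driver continually replenishes the receptor. Total dSmad2 could fall considerably while the phosphorylated pool still exceeded that of controls. Saturation by endogenous ligand would likewise narrow the difference rather than invert it.

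The nearby Dpp stripe raises the possibility of competition. Activated Baboon can influence Mad phosphorylation, and the two pathways share Punt and Medea, so a phospho-Mad signal here would be harder to predict. This antibody, however, is specific for phospho-dSmad2. The activated receptor should depend little on Punt, and Medea is not required for phosphorylation. The larvae are also otherwise wild type, so the substrate is available.

Finally, altered growth could change nuclear packing or fold the pouch. That could distort an average over the whole tissue, but should matter much less for intensity measured within DAPI-defined nuclei. Both genotypes receive the same fixation, so there is no evident reason for selective loss of the epitope.

None of these possibilities makes a reversal likely. Nuclear phospho-dSmad2 should be higher in the transgenic central pouch, with high confidence in the direction and less in the magnitude. The gain should be set on the brightest discs expressing activated Baboon and held there for the driver-only controls.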